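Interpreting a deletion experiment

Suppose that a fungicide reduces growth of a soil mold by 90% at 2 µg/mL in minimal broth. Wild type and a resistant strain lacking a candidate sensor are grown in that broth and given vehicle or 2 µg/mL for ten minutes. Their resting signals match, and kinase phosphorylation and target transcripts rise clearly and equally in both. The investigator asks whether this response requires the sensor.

Drug concentrations far above those that inhibit growth can activate a pathway without its usual sensor. Before interpreting a responding mutant, therefore, divide the dose by the concentration that inhibits wild-type growth by 90%. A ratio approaching 100 would call for testing lower doses. Here the ratio is 2/2 = 1, in the same broth, so there is no excess to blame. The ordinary reading stands, and the sensor is not required for this response under these conditions. The mutant's resistance is a separate finding about growth.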